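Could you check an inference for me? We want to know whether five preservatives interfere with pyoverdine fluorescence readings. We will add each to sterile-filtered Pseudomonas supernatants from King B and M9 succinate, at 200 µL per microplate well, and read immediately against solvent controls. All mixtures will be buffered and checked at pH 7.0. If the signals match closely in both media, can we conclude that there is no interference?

Most people would ask about pH, which affects this fluorescence, but yours is held constant. A subtler question arises because both tests use one container type, and a fault common to two tests can make both come out negative.

For growing cultures, that is a real difficulty. Wells can conceal a compound's effect on pyoverdine production in two media at once, probably by limiting oxygen, so those negatives need repeating in flasks filled to a tenth of their volume.

Such masking requires living cells that are making pigment, however, and your filter removes them. Each well receives a fixed amount of pyoverdine, leaving no production for the vessel to restrict. So yes, run the plates as planned. If the readings agree within narrow intervals, conclude that these preservatives, at these concentrations, do not appreciably interfere with your measurement.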